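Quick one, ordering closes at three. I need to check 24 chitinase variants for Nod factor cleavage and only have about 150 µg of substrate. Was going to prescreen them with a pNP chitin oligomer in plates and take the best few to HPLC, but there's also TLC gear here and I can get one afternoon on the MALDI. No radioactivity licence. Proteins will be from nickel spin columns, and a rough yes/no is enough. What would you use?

Skip the pNP prescreen and test all 24 directly on Nod factor by MALDI. Activity on pNP oligomers doesn't reliably predict Nod factor cleavage, so you could discard your best variants. Order DHB matrix, C18 pipette tips and low-binding tubes if you don't have them.

1. Purify at pH 7.5, if that is well away from the proteins' isoelectric points. Immediately mix the eluates with an equal volume of glycerol, adjust to pH 7 and use them fresh. Routine handling and an acidic assay can hide Nod factor cleavage.
2. Set up 20 µL reactions with 20 µM Nod factor and up to 0.5 µg protein, added in 1 µL or less to dilute the imidazole. The best pH depends on the enzyme, so run each in 25 mM potassium phosphate, pH 7, and 20 mM ammonium acetate, around pH 5.5, checking the final pH on a blank. That is roughly 0.5 µg substrate each, so both buffers and controls will use about 30 µg.
3. Include no enzyme, an empty-vector eluate and a known cleaving enzyme if available. Incubate at 30 °C, freezing half after one hour and the rest the next morning to separate fast variants from slow ones.
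4. Clean up on C18 tips, washing well because salt, glycerol and imidazole suppress the signal. Elute in a few microlitres of 60% acetonitrile and spot with DHB. Do this before your slot so the afternoon goes on measuring.
5. Look for shorter acylated fragments absent from the controls. Calculate their masses beforehand, including sodium adducts. Use positive mode for these, and check negative mode if your substrate is sulfated. Run the no-enzyme sample first, since fragmentation in the instrument can mimic cleavage.

Confirm the best few by HPLC with the remaining substrate, and check negatives on a gel to make sure they contained protein. If the MALDI slot falls through, go straight to HPLC with pools of four variants and split the positive pools. TLC without a radiolabel would use much more of your substrate.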